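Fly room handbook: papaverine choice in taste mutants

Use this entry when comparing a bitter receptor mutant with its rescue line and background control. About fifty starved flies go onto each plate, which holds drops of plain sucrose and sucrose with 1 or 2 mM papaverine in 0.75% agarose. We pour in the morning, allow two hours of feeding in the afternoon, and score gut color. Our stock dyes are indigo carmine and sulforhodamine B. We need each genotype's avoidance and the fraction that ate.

Gut color records a meal only while its dye remains visible, and indigo carmine becomes less visible over time in papaverine food. With that pairing, papaverine-only feeders can look empty and mixed feeders can look red. A mutant that has lost its aversion could thus appear to retain it.

1. **Add sulforhodamine B at 0.5 mg/mL to all papaverine food, and indigo carmine at 0.25 mg/mL to the plain sucrose.** This is the step that matters most. Do not swap dyes for any genotype, because averaging the two arrangements only halves the error.
2. **Alternate the positions of the foods.** This stops a favored side from passing for a taste preference.
3. **Run red sucrose against blue sucrose for each genotype.** Fixed colors do not cancel dye preference, so it needs its own measurement.
4. **Prepare fly-free samples of each dye with and without 2 mM papaverine.** Compare them at pouring and when afternoon feeding ends. The fading is known only from qualitative observation, so we need to see how our own food behaves.
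5. **Offer each dyed food alone and dissect the guts.** This tests whether a meal is detectable. Interpret faint guts alongside step 4, since flies may just have eaten little.
6. **Count red, blue, purple and uncolored flies on the test plates.** Report participation as colored flies divided by all flies. Require at least 50%, so that a few feeders do not stand for a whole plate.
7. **Calculate (red − blue)/(red + blue + purple) for each passing plate.** This measures choice among feeders, with avoidance below zero. Show each genotype's dye control beside it.
8. **Exclude or repeat any run made with blue papaverine food.** Its avoidance is probably too high and its participation too low. No correction factor exists, and counting blank flies as blue cannot recover mixed feeders scored as red.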